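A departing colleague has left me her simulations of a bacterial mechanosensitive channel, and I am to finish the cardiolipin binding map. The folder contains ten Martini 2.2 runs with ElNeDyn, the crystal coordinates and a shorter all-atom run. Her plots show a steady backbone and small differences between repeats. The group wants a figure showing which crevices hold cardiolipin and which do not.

Her plots tell me that the scaffold held, which is what the network is built to ensure. They cannot tell me whether a phenylalanine that belongs against the core has rolled out into a crevice. Ten runs of one model could all make that mistake.

So my first figure will be about orientation. I will convert the crystal and all-atom coordinates to beads and, for every large residue bordering a crevice, compare the distance from its end bead to an interior backbone bead across all three sources. I am looking for residues that stay buried in both references but remain exposed in her runs.

For those, I will calculate binding separately in buried and exposed frames. A difference, or too few buried frames, means new simulations. These will start with the residue buried and keep a harmonic spring on that distance, centered on the crystal value, to the last production frame. My first stiffness will be RT/σ², about 1000 kJ/mol/nm² for an all-atom standard deviation of 0.05 nm at 310 K.

The evidence for this concerns cholesterol in another protein family, so I will show both maps and assume nothing about the direction of change.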